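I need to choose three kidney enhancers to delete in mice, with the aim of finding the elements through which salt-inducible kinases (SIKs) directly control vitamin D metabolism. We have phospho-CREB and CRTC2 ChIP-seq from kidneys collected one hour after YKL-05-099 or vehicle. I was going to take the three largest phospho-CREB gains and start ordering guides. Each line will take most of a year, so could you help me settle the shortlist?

Occupancy in a dosed animal reflects both the drug and any hormones it raises. YKL-05-099 can raise parathyroid hormone (PTH), so your ranking may select PTH responses.

Before ordering guides, measure serum PTH and the opposing hormone FGF23 from 30 minutes to 24 hours, including one and three hours. Laboratories differ on the PTH rise, so you need your own measurements. Repeat the ChIP with the structurally unrelated SK-124, confirming that it recruits CRTC2 and leaves PTH flat. Shortlist enhancers where both drugs recruit CRTC2. Phospho-CREB gains confined to the PTH-raising drug are probably indirect.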